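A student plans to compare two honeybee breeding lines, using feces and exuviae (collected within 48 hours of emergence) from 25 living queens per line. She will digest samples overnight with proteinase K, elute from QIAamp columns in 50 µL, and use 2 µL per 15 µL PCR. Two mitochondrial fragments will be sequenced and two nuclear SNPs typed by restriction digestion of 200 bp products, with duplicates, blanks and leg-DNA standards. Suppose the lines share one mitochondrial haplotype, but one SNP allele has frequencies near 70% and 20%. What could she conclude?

Let's start with whether we have enough template, since feces and shed cuticle are poor sources. A haploid bee genome weighs roughly 0.25 pg, and each PCR receives 2 of the 50 µL, or 4% of the extract. If we recover just 1 ng of bee DNA, that gives about 160 copies of each nuclear locus per reaction. Allele dropout becomes serious around ten copies or fewer, so total recovery would have to fall to roughly 60 pg, or about 120 diploid cells. Shed gut cells and fresh exuvial residues should usually exceed that. A 200 bp target tolerates fragmentation, and mitochondrial copies are far more plentiful.

Next we set inhibitors against the cleanup. Feces contain them, but the column removes most, and the eluate makes up only 13% of the reaction. We might lose a few samples, but widespread failure is unlikely. Duplicates will expose sporadic dropout, and the leg standards will show whether amplification and digestion work.

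Now we compare the difference with the noise. Queens are diploid, so we have 50 alleles per line and expect counts near 35 and 10. The 50-point gap has a standard error of roughly 9 points. Sister queens are not independent, but even halving the effective sample leaves the gap at about four standard errors.

She should therefore obtain usable genotypes and conclude that the sampled lines differ clearly in frequency at this nuclear SNP, while the mitochondrial fragments do not distinguish them. The shared haplotype is compatible with common maternal ancestry and does not conflict with the nuclear result. Both alleles occur in both lines, so this SNP cannot reliably assign an individual queen, and it does not establish genome-wide divergence or a difference in performance.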